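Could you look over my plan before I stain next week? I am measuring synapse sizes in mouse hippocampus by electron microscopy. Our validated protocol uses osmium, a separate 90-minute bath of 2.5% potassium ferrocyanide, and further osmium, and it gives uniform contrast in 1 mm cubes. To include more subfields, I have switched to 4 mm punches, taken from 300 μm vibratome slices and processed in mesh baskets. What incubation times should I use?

Keep the times you already have. Reagents enter through the nearest surface, and your punches are discs only 300 μm thick. No point lies more than 150 μm from solution, compared with 500 μm in your cubes. Scaling by the 4 mm diameter would lengthen the baths sixteenfold for no benefit.

Ferrocyanide timing becomes a separate problem when the smallest dimension exceeds about 1 mm. In such pieces a short soak can leave the core poorly contrasted, while a prolonged one can leach osmium from the exterior and eventually damage it. That calls for a protocol validated at that size or a series of test durations. Your discs have no deep core to wait for, so you can skip that work.

Put one disc in each basket, keep it flat, and make sure both faces are bathed. Run the first osmium step, the 90 minutes of ferrocyanide and the further osmium exactly as written. Then embed, make your routine check of the first sections, and start measuring.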